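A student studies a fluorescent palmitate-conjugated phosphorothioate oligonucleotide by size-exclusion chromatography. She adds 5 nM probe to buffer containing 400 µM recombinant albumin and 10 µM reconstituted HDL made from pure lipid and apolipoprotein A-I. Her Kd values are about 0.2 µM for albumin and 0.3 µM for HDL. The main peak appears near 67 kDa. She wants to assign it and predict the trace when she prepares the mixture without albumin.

**Question 1. How do the peaks in such a trace arise, and when are they ambiguous?**

The probe distributes among the available binders, and each complex that survives the column elutes roughly according to its size. Ambiguity arises when different carriers share an elution window. In plasma, histidine-rich glycoprotein is close to albumin in size and binds the phosphorothioate oligonucleotide tightly even without palmitate. It is a plausible, though unconfirmed, reason why a peak can remain at 60–80 kDa when albumin is missing.

**Question 2. Can the student assign her peak to albumin?**

Yes, she can. Her mixture was assembled from recombinant albumin and reconstituted HDL, so it contains no unlisted plasma proteins. Albumin is the only carrier she added of that size, and the ordinary reading is right.

The numbers agree. Assuming one site per carrier, she divides concentration by Kd to get weights of 400/0.2 = 2,000 for albumin and 10/0.3, or about 33, for HDL. Each share is its weight divided by one plus the sum of the weights. Albumin should therefore hold 2,000/2,034, or about 98%, of the probe. Both carriers greatly exceed the probe concentration, so saturation is not a concern.

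**Question 3. What should happen without albumin, and how should she proceed?**

The signal should move to the earlier HDL position. HDL is now the sole carrier, and a prepared mixture cannot compensate by making more of other proteins. The predicted bound share is 33/34, or about 97%, at equilibrium.

She should run free probe to locate unbound material, locate each carrier by running it alone, and then inject both mixtures under identical conditions. She can integrate the peaks and check recovery as usual, allowing for some dissociation on the column. There is no reason to screen additional proteins or perform immunodepletion. Her conclusion applies to this mixture, and extending it to plasma would require considering the other binders there.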